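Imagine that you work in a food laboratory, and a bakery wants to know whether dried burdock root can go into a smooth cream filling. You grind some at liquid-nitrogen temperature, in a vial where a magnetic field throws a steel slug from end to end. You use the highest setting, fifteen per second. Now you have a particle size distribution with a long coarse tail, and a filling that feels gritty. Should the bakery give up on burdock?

You can't tell them yet, because your setting may have left that grit. Picture size plotted against rate as a U. At the far right, both the average particle and the coarse tail can be about twice as large as at the bottom. Could you just leave the machine running? Don't count on it, because size can level off while the powder is still coarse.

So find the bottom first. Try eight, ten, twelve and fifteen per second, with the same weight in every vial. Chill for five minutes, then grind four times for three minutes, cooling for a minute in between. Use laser diffraction to pick the lowest surface-weighted mean, and look also at D90, the diameter below which ninety percent of the volume lies, since your tongue notices the big pieces. With the rate settled, find the briefest grind that gets you onto the plateau. Then remake the filling.

Support for this U is limited, so check yours with new loads, and look again whenever you change the root, the amount or the vial.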